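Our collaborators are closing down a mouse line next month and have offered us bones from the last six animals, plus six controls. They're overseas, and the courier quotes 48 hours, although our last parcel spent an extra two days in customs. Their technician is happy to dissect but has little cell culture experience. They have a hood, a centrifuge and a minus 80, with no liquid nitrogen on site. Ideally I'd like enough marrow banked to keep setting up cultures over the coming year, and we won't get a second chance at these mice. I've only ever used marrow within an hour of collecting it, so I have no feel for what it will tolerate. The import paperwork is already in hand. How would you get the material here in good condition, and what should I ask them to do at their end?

I'd have them send intact bones chilled, then freeze the marrow yourself. Marrow generally cultures well after 48 hours in cold bones, and four days usually leaves usable cells at lower yield. Split the mice into two shipments, each with three of each genotype, and keep the second group alive until the first is growing.

Ask them to do the following:

- Dissect on dispatch day, ideally a Monday, taking femurs, tibias and hips with muscle removed and ends intact.
- Put each mouse's bones in a labelled tube filled with cold, sterile RPMI, 10% serum and penicillin/streptomycin, with separate tissue for genotyping.
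- Use a 2 to 8°C shipper rated for at least 96 hours, keeping tubes away from frozen packs.

On arrival, flush immediately and freeze about 10 million cells per vial in 90% serum with 10% DMSO. Cool in a controlled-rate container overnight, then transfer to liquid nitrogen. Expect roughly three to six vials per mouse, and test-thaw one before the second shipment.

If the first batch travels badly, have them freeze the remaining marrow the same way, after practising, and ship within a week or two on ample dry ice with courier top-ups. That tolerates delays better but depends on their technique.

Rehearse now with your own bones refrigerated for four days, and send the courier's broker the paperwork in advance.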